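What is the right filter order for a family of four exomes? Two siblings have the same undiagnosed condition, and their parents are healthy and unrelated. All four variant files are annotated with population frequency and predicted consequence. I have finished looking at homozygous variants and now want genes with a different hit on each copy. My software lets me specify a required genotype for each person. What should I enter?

**Best answer:** Enter heterozygous for both children and leave the parents unrestricted. Across all genes, keep those with at least two shared rare coding or splice-region variants. Only then use parental genotypes to phase and rank, favoring one variant from each side. Requiring that pattern at the outset deletes the right gene whenever a carrier parent is miscalled. If a shared variant is called in neither parent, look at their reads before rejecting it, especially beside a repeat. Even a confident reference call can be wrong. Confirm promising pairs by Sanger sequencing.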